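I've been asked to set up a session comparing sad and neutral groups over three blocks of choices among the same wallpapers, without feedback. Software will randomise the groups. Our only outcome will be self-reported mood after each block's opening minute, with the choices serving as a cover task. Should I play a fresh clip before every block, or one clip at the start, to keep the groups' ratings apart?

Biased assignment would be the obvious worry, but the software handles that. What catches my eye is the repetition, since continued treatments can lose their punch. An acidification blocker that cuts virus yield when newly added mid-replication can leave it normal when present throughout, possibly through cellular compensation.

Here the equivalent is that successive clips sway choices less and less, so trials testing a choice hypothesis belong after the first clip. That fading may well happen in my session, but no choice enters our analysis. We need only the ratings, which fresh clips can keep shifting. I'll play one before every block, leave the wallpaper trials evenly divided, and compare ratings as usual.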